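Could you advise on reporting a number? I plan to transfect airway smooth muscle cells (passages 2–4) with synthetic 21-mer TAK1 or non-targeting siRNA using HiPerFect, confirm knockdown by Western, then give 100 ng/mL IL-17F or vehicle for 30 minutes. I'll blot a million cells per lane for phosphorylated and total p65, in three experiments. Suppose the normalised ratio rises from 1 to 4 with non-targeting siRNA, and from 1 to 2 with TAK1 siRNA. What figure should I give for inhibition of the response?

The siRNA lowers the amount of TAK1 available to activate the IKK complex, which phosphorylates p65 after IL-17F stimulation. Dividing phosphorylated by total p65 corrects for differences in loading and p65 abundance. Resting cells already have some phosphorylated p65, so the response to IL-17F is the rise above the vehicle value.

With non-targeting siRNA, that rise is 4 − 1 = 3. With TAK1 siRNA, it is 2 − 1 = 1. One third of the response remains, so inhibition is (3 − 1)/3, or about 67%. Comparing 2 directly with 4 gives 50%, but that describes the reduction in the whole stimulated signal, including the baseline that IL-17F did not produce.

I'm taking both starting values of 1 to be on the same scale, relative to vehicle-treated cells given non-targeting siRNA. Keep that common reference for all four conditions on each blot, so that the two rises are directly comparable.

Could transfection itself be activating NF-κB? Both groups receive HiPerFect and a short duplex, and each has its own vehicle control, so any shared effect is already accounted for. The equal baselines also give no hint that one duplex is more stimulatory than the other.

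I'd calculate the percentage separately for each of the three experiments, then show the individual values with their mean and standard deviation. Give the measured knockdown alongside it, without scaling the inhibition up to a hypothetical complete knockdown, since the remaining response could reflect either residual TAK1 or another pathway.

On your numbers, I would write: "TAK1 siRNA reduced the IL-17F-induced increase in the ratio of phosphorylated to total p65 at 30 minutes by approximately 67% compared with non-targeting siRNA."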